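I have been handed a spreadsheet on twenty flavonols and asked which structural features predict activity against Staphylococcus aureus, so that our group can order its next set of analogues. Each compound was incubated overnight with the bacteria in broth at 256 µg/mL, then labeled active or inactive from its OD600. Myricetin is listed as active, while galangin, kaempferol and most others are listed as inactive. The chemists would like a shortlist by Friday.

My shortlist will depend on those labels, and I cannot trust the negatives yet. Some flavonols stop growth at a modest dose but permit it at two to four times that dose. Our most potent compounds could be sitting in the inactive column, and I would steer the chemists away from them.

I will relabel those rows "no inhibition at 256 µg/mL overnight; MIC not determined" and look up the exact hours. Then I need all twenty in doubling dilutions over 8–512 µg/mL, with matched solvent and cell-free color blanks. The top matters too, since myricetin can kill there without regrowth.

I will score each well separately and keep anything reaching roughly 50% inhibition anywhere. For those, I will find the lowest concentration that repeatedly prevents growth, going below 8 if necessary, and note any growth above it. Apparent reversals get a repeat with hourly readings for 24 hours.

Published results conflict, so only our own plates can tell me whether our strain behaves this way. The structural comparison must wait for those MICs.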